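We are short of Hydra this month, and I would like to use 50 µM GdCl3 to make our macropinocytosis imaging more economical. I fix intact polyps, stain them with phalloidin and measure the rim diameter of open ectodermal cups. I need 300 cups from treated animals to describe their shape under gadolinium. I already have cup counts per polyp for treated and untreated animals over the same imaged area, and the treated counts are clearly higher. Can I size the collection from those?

Yes, use the treated counts. Divide 300 by the mean number of measurable cups per treated polyp and round up. If that mean is k times the control value, you will need about 1/k as many polyps as an untreated collection would take.

Such a saving fails when someone uses cup enrichment to predict dextran-filled vesicles, because cups can accumulate without more of them closing. You are measuring the open cups themselves, so your planning counts and your endpoint come from the same stage. Gadolinium does enrich cups in intact Hydra, and a cup contributes a rim diameter whether or not it would later have closed. You have no need for a dextran pilot.

Keep the dose, exposure time, fixation and imaged area the same as for your existing counts. Spread the polyps over independent preparations, allow a few spares for damaged mounts, and treat cups as nested within animals and preparations when you summarize the diameters. Then go ahead with the smaller collection and report the shapes as those of gadolinium-treated cups.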